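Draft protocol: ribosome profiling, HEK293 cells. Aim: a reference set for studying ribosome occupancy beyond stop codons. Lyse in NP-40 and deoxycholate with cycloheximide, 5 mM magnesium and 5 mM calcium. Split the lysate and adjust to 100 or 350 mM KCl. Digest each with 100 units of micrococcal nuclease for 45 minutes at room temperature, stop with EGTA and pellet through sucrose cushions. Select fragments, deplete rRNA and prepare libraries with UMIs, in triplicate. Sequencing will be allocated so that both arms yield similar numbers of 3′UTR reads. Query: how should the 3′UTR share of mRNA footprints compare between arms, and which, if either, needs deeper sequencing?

What would I expect from salt alone? High KCl strips loosely bound proteins and can dissociate ribosomes that lack a nascent chain. Both effects should remove 3′UTR fragments while sparing elongating ribosomes. That suggests a smaller share at 350 mM, and deeper sequencing for that arm.

But are the two arms digested equally? They receive the same units for the same time. Yet micrococcal nuclease works less well at high ionic strength, and the salt is present during digestion. I therefore expect a milder digest at 350 mM. Calcium is ample and matched, so it should not separate the arms. Starting from one lysate removes biological differences, and UMIs deal with amplification duplicates.

What does a milder digest do to 3′UTRs? More of their RNA stays attached to ribosomes or within large complexes, and so passes through the cushion. More structured or protein-covered pieces survive as well. Would size selection remove them? It removes long pieces, but keeps any that happen to be footprint-sized. The cushion does not isolate monosomes either.

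Which effect is likely to be larger? True ribosome occupancy beyond stop codons is normally very low, so salt has little of that signal to remove. Human 3′UTRs are long and offer plenty of RNA to survive digestion. Even modest carryover could outweigh the loss. Stripping of bound proteins pulls the other way, so I am only moderately confident about the direction, and I can't give a ratio.

I expect the 3′UTR share to be higher at 350 mM, with the 100 mM arm needing deeper sequencing. Some labs see this rise with salt, but others do not. Set the actual allocation from a shallow run of both arms. Before treating any excess as ribosome occupancy, titrate the nuclease to reach comparable polysome collapse at each salt concentration. If you adopt those matched digests, run the pilot on them, since the gap may shrink or reverse.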